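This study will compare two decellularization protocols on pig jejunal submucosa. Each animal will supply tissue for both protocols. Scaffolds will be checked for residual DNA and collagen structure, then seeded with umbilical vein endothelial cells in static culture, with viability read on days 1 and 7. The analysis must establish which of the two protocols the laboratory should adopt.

Each viability value will reflect both a protocol and the place where its piece was cut. Smooth and wrinkled regions run alongside each other in this tissue, and endothelial survival can be much higher on smooth tissue even when DNA and collagen checks look equally good. Allocating one lengthwise half to each protocol could therefore favor the worse protocol at any sample size.

After serosa removal, sheets will be divided along the visible boundary. Pieces will be randomized to protocol within animal and region, giving four groups.

The primary outcome will be day-7 viability, since the day-1 order can reverse. For each animal and region, we will calculate the mean under protocol A minus the mean under protocol B. We will report the average difference and its confidence interval separately for each region, with animals as the replicates. Any run in which protocol coincided with side will be repeated with balanced allocation.

We will adopt the protocol that performs better within the region intended for seeding, starting with smooth tissue.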